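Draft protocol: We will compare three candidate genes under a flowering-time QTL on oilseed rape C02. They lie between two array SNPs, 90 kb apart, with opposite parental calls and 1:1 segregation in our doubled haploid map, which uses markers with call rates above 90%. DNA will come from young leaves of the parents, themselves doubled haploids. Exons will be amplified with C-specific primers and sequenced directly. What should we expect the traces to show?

Comments: Residual heterozygosity often muddles direct sequencing, but doubled haploid parents remove that worry. What matters more is that the interval is known only through measurements selected for having worked. Such selection hides anything whose signature is a failed measurement, and the survivors may be responding to something that merely resembles their target.

Here, the call-rate threshold would remove any truly C-specific marker in a segment missing from half the lines, while the A homoeologue could keep your two SNPs calling. You may get two ordinary sets of traces. You may instead get nothing from one parent, blame the primers, and overlook that all three genes are gone.

Opposite calls and even segregation can occur inside a segment that one parent has lost, probably through cross-hybridisation to the other subgenome. The evidence is too thin to give odds, so establish which copies are present before ordering the exon primers:

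1. Restore the excluded markers and arrange them by physical position.
2. Look for adjacent markers failing in one parent and the same half of the lines. Two successful SNPs within such a block don't refute a loss.
3. Score any block as present or absent, and compare flowering time between the groups.
4. Amplify both parents with primers that bind both homoeologues and flank diagnostic bases, and Sanger sequence the products.
5. If both parents give double peaks at those bases and the neighbours call normally, proceed as drafted. If one gives A-only peaks, confirm the suspected loss by long-read depth before comparing alleles.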